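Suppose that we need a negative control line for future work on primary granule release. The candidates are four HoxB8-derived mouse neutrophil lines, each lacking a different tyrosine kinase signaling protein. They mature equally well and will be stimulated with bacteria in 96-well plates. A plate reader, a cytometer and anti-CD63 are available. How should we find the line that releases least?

The convenient readout would identify one compartment by one membrane protein, and such labels also count whatever shares them. Surface markers that isolate glial progenitors from spinal cord, for instance, collect mostly neurons from embryonic rat dorsal forebrain.

CD63 also rides on vesicles other than primary granules, so we might reject a fully blocked line as leaky. Those vesicles probably explain why half the signal can survive a complete block of myeloperoxidase release, although the readouts can agree when a different pathway is blocked.

We should therefore choose by released myeloperoxidase, measured by supernatant ELISA in at least three independent experiments. Give every line, including the parent, its own unstimulated wells, since signaling defects can also lower resting CD63. Select the viable line with the smallest myeloperoxidase rise, and report CD63 alongside.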